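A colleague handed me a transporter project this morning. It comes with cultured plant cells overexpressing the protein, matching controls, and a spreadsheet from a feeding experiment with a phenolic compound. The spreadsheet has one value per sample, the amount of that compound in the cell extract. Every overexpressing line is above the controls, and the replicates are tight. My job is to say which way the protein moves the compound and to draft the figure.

My first instinct is to write "importer", but that assumes the compound stays as it was fed. Plant cells often attach sugars to phenolics quickly, and this spreadsheet cannot see the products. Cells with an exporter can hold more free compound and yet far less in total, because the much bigger glycoside pool has shrunk. Tight replicates would simply repeat the mistake. Why the free pool rises is unproven, and I don't know how common it is, so I need to account for the whole dose.

That means four numbers per flask: free and conjugated compound inside, and free and conjugated compound outside. I have one of them.

To learn what to measure, I'll run controls with and without feeding on the LC-MS. That reveals the native background and any derivatives, with each hexose adding 162.053 Da, possibly as several isomers. Should almost nothing be converted, I can follow just the parent on both sides.

Then I'll feed equally dense, identically induced cultures, filter them, and freeze cells and filtrate straight away. The cells go into acidified methanol. Glycosides need their own standard, since their response differs from the parent's. If the instrument is unavailable, I can assay before and after β-glucosidase, provided I confirm that digestion is complete.

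With everything in moles per incubation, I'll add the two inside numbers to get C and the two outside numbers to get M. I'll check (C + M)/dose first, because a line that loses more material could fool me. Then I'll plot C/(C + M). A drop against controls, with a richer medium, points to export, and a rise with a poorer medium points to import. No change, with a shifted free-to-conjugate ratio, points to metabolism or compartmentation.

I'd also like to know whether the protein is less enriched than H⁺-ATPase in plasma membranes relative to microsomes, hinting at an internal pool, and whether silenced roots secrete less and store more conjugates, as export predicts. The legend will say "net" transport, since only cell-free work can identify the form carried.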